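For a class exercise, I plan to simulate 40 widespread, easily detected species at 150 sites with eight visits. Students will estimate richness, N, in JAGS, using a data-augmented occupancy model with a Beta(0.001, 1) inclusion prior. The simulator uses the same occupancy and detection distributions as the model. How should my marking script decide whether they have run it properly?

Most people would worry first about misspecification, but your simulator matches your model. I would look instead at how little the data leave unknown. A sampler that changes one quantity at a time can stall when a move requires many others to line up first, and abundant data can make that alignment rare.

Here the move is switching an undetected species out of the community, which requires it to occupy none of 150 sites. That is probably why inclusion indicators mix so slowly in surveys that miss almost nothing. A script demanding a good R-hat for everything could fail students whose work is correct.

With this model and prior, the worst R-hat for N, above 1.5 and sometimes infinite, comes from nearly complete surveys like yours, and longer runs may not help. Mark convergence on the community hyperparameters separately. Have students start the undetected species' indicators differently in each chain, plot each chain's N, and report any sticking beside the estimate. Give no credit for precision just because every chain sits at 40. For contrast, add a sparse dataset that misses a quarter of the species, which should mix better but give a wide, often inflated estimate.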